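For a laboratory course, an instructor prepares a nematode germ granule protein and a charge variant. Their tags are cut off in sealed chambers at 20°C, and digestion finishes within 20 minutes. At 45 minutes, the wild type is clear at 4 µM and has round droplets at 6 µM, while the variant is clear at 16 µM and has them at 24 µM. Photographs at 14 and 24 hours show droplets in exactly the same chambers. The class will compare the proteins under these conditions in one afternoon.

Clear wells mislead when condensation lags far behind cleavage, as it can for 10–12 hours with weakly interacting prion-like proteins. Such samples need at least 12 hours under seal and a common late reading.

**Question 1. Does that concern apply to this pair?**

It does not. The chambers that were clear at 45 minutes were still clear at 14 and 24 hours, so neither threshold drifted downward. Many proteins condense within minutes, and the students can score these two at 45 minutes as usual.

**Question 2. What thresholds do the instructor's images give?**

Each lies between the most concentrated clear sample and the most dilute sample with droplets. That gives 4–6 µM for wild type and 16–24 µM for the variant. The write-up should specify buffer, temperature and reading time, and call the values apparent because equilibrium was not tested directly.

**Question 3. How large is the effect of the charge change?**

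The variant requires roughly four times as much protein. Dividing 16 by 6 and 24 by 4 gives a range of about 2.7-fold to sixfold.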